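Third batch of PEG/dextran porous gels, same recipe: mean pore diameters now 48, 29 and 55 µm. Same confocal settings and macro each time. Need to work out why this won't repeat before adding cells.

The likeliest culprit is the delay between mixing and gelation, because droplets keep coarsening until the network sets. Fix the mixing speed, volume and temperature, and time the delay to the second. Keep cure conditions constant too, including fresh initiator and measured lamp intensity if photocuring.

Next is composition, since small weighing errors, damp powder or a new lot matter greatly near the phase boundary. Make large stocks by mass and aliquot them.

To separate these, cure triplicates from one set of stocks at 30 seconds, 2 minutes and 5 minutes. Tight triplicates with a strong trend implicate timing, while a flat trend points towards stocks. Image at a fixed height, because droplets settle or cream.

Run this in your cell medium, which can shift the phase boundary.

If the 29 µm batch looks no finer by eye, check for PEG droplets inside its pores, which a distance-based macro treats as walls. Count any as pore space in all batches and rerun.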